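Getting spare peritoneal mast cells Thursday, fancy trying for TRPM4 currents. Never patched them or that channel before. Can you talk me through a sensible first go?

Go for whole-cell with high calcium in the pipette, and compare against a calcium-free internal.

1. Let the cells settle on poly-L-lysine for 30 minutes. Pick the large, round, granular ones.
2. Use a bath of (mM) 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, pH 7.4.
3. Fill 3 to 5 MΩ pipettes with (mM) 140 caesium glutamate, 8 NaCl, 1 MgCl2, 10 HEPES and 5 HEDTA, with calcium calculated to give 10 µM free. Adjust to pH 7.2 last. For controls, use 10 mM EGTA without calcium.
4. Hold at 0 mV and ramp from −100 to +100 mV every two seconds, starting at break-in because TRPM4 can desensitise quickly. Record for five to ten minutes.
5. Look for an outwardly rectifying current reversing near zero, then replace sodium with NMDG. The inward current should collapse and the reversal shift negative, unlike seal leak or chloride current. This is more convincing than 9-phenanthrol, which is poorly selective.

The main nuisance is degranulation, which can wreck seals, so leave out GTP, approach with little positive pressure and normalise to initial capacitance. If you see nothing or keep losing cells, pull inside-out patches into 100 to 500 µM calcium and look for channels of about 25 pS.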